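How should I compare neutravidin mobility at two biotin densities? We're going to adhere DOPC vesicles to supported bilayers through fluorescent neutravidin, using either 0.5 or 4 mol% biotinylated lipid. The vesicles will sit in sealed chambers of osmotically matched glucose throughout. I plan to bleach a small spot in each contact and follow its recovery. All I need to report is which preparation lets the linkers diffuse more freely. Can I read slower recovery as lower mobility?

Your chambers are sealed and osmotically matched, so the contacts stay at rest. Passive diffusion in a resting contact is just what photobleaching recovery measures, and your reading is right.

Recovery curves mislead when they are used to predict what linkers will do under load. If a hyperosmotic shock opens blisters between the membranes, even neutravidin that shows no recovery moves aside and leaves dark holes. You apply no shock and make no claim about one, so this has no bearing on your comparison.

Use the same spot size, temperature and imaging settings for both preparations, and keep the spot well inside the contact. Record a few frames before bleaching. Subtract the background, correct for fading during acquisition with an unbleached contact, and scale each curve so that it is one before the bleach and zero immediately after. Then compare the half-times and plateaus.

Report slower recovery as lower passive mobility, and describe any curve that stays flat as showing linkers that are practically immobile over your recording time.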